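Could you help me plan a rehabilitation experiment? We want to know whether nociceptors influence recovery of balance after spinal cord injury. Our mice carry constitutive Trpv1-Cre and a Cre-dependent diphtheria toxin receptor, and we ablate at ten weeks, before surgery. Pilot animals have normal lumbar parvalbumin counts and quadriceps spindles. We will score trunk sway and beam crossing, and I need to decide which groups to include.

First add uninjured ablated mice and toxin-treated control littermates, and examine the proprioceptors serving their backs. Trpv1 is expressed in some of these cells during embryonic life. Cre switches your receptor on permanently, so waiting ten weeks does not protect them.

In those groups, count parvalbumin/Runx3 cells in T6-T9 ganglia. Use VGLUT1 and neurofilament to obtain absolute counts of innervated spindles and tendon organs in matched erector spinae samples. With VGLUT1 and ChAT, count boutons per motor neuron in the median column, which drives back muscles, and separately in the lateral column.

Your pilot mostly sampled limb proprioceptors, which have a different expression history. Even losing every back-type neuron would remove only about a tenth of L3-L4 proprioceptors and leave quadriceps untouched.

How many actually die, and whether sway changes, is not established. If the back measures match controls, proceed with ablated and control groups, each with injury or sham surgery. If they fall, altered recovery cannot be attributed to nociceptors alone. Consider targeting current adult Trpv1 expression instead, and repeat these checks.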